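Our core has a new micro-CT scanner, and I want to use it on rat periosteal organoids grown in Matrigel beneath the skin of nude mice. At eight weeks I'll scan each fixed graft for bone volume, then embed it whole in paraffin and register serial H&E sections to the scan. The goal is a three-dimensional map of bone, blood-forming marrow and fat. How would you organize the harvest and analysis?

Set aside part of every graft for frozen sections before anything goes into paraffin, and base the fat map on perilipin and Oil Red O. These grafts contain vacuoles that resemble adipocytes on H&E yet are negative for both stains. Registering them to a scan gives their position without identifying them. They are probably residual Matrigel, although that is an inference and they could hold lipid that the stains miss.

1. Collect fatty marrow at harvest as a positive control. Give it the same fixation, scanning conditions and subsequent processing as the grafts.
2. Scan in aqueous buffer. Storage or scanning in ethanol risks losing lipid, which cannot be recovered.
3. Divide each graft and the control after scanning, recording the cut plane. Keep the portions for freezing away from ethanol, xylene and other lipid solvents.
4. Cut adjacent frozen sections. Stain one with Oil Red O and the next with a perilipin antibody that recognizes rat and mouse, including the control in each run.
5. Label vacuoles positive for both as adipocytes. For lipid alone, consider oil cysts or fat necrosis. If both stains are negative and the control works, use the label "non-adipocytic spaces". Naming them gel would require showing matrix inside.
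6. If a frozen section shows perilipin alone, or the control fails, review the processing and repeat.
7. In the paraffin portion, skip Oil Red O and stain for perilipin beside the paraffin control. Positive rims identify adipocytes, while negative holes could still be oil cysts.

Most cavity cells come from the mouse, so add a donor marker such as RT1a if the map will attribute fat to the organoids. Wherever you have only H&E, mark the holes as "clear vacuolar spaces of undetermined identity". Build the fat layer from the perilipin-rimmed cells alone.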